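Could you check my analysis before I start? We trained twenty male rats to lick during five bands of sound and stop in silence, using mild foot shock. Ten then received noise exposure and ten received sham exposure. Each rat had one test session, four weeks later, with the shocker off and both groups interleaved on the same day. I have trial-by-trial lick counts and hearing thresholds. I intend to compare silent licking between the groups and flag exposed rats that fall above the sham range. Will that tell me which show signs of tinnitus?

Yes, your comparison suits your design. Turning off the shock causes trouble when rats are judged against a cutoff obtained while shock was still in use, or are tested again and again. Suppression weakens, and even shams can pass that cutoff in their first session. Weeks of daily testing therefore call for continuing the mild, intermittent, capped training shocks.

You tested once, and your reference is a sham group with the same delay and the same unpunished session. Any general loosening of suppression is already in that reference, so proceed as you intended.

1. Remove lick-free runs that start with a sound trial. A rat that has stopped working would otherwise seem to be recognizing silence.
2. For each animal, divide silent licks by the number of remaining silent trials, separately for each preceding band.
3. Compare exposed and sham groups with the rat as the unit. A rank-sum test for each band, with Holm correction across the five, is reasonable. Plot every animal as well.
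4. Find the sham range for each band, and flag exposed rats above it. Do not be alarmed if the shams lick more than they did in training.
5. Check that licking during sound is comparable between groups, so that thirst or general activity is an unlikely explanation.
6. Compare hearing thresholds in flagged and unflagged exposed rats. A marked difference would leave hearing loss as a competing explanation.

Describe the flagged animals as showing tinnitus-like behavior at four weeks. One session cannot establish persistence, and licking does not independently verify a phantom sound. Ten shams also give only a rough range, so with five bands some marginal flags can arise by chance.

Support for shock-free testing rests on small groups. You can gauge your own false-flag rate by scoring each sham against the other nine and reporting that alongside the result.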